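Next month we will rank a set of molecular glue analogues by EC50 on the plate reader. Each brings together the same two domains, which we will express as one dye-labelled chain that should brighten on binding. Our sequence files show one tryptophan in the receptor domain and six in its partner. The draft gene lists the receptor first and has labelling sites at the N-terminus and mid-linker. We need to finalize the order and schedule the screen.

1. Move the six-tryptophan partner first, directly after the N-terminal dye and a flexible spacer of about eight residues. Tryptophans must touch the dye to quench it.
2. Delete the linker labelling site. Although two dyes help some antibody sensors, here they may quench each other even after binding, shrinking the signal your ranking depends on.
3. Before scheduling, titrate a known glue and confirm that saturable brightening clearly exceeds well-to-well noise. Expect a modest rise. This layout rests on evidence from one domain pair, so compare the reverse order if you can.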